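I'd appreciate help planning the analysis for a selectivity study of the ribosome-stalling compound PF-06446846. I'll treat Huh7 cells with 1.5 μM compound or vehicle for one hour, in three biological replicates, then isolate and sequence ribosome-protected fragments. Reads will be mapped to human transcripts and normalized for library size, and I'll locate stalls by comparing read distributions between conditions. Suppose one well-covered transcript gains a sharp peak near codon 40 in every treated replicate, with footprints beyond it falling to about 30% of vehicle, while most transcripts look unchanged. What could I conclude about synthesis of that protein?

I'll follow a ribosome along this transcript. It initiates, translates about 40 codons and, with compound present, lingers, producing the peak. It can then resume, remain stuck or be removed with its short peptide. Only those that resume can finish the protein, so the footprints beyond the stall are my best measure of productive synthesis.

Could there simply be less mRNA? That would require losing about 70% of it within an hour, which is possible for an unstable message but unusual. More tellingly, loss of message would lower footprints along the whole coding region and would not create a new peak with depletion after it. Stalling could trigger some secondary decay, but that would still reduce synthesis. Matched RNA sequencing would apportion the two, though I don't need it to recognise the stall.

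Next, ribosomes become fragments and then counts. Queued ribosomes may yield longer fragments that size selection discards, so I would not use peak height to estimate the fraction arrested. That loss hardly affects the downstream region. Library normalization should also be sound with most transcripts unchanged, although it cannot reveal a uniform global slowdown.

Finally, downstream density reflects both how many ribosomes pass and how fast they travel. To keep output unchanged at 30% density, the escaping ribosomes would have to move over three times faster, which is implausible. An hour is also ample for ribosomes already past the site to run off.

I would conclude that the compound selectively stalls elongation near codon 40 and reduces synthesis of the full-length protein by roughly 70%, relative to the bulk of translation, at this dose and time. I would quantify that from downstream reads, excluding the peak and stop-codon region, because whole-gene counts could mask it. The existing protein pool will fall according to its turnover, so it need not yet be 70% lower.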